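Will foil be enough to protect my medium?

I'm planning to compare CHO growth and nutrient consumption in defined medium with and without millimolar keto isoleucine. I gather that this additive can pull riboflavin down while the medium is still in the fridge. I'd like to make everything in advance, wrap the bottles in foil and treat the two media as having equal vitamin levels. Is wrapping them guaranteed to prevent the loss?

Best answer: No, although it's cheap and worth trying. Keto isoleucine can indeed lower riboflavin in cold, cell-free CHO medium, with something like two-thirds of the LC-MS signal gone at 10 mM. The leading explanation is that the vitamin decomposes faster, by a reaction that might need light or might carry on perfectly well under foil.

Make small batches of both media and split each between wrapped and unwrapped bottles. Measure riboflavin right away and after your intended storage time, calibrating with known spikes into each sample to account for matrix effects.

If only the unwrapped bottles lose it, go with shielding and confirm the result in your full batch. If the wrapped ones lose it too, try adding the keto acid immediately before use or topping riboflavin up to the control level, then measure again.

For consumption, start from each medium's own concentration. Otherwise, anything lost in the fridge gets booked as eaten by your cells. Wrap the bottles, but treat the media as equal only when the assay says they are.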